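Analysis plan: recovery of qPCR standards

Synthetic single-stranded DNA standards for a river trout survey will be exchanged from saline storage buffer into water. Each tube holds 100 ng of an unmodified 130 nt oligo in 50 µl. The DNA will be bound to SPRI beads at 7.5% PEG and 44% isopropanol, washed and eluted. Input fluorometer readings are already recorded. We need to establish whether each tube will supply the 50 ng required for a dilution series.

We will budget for high recovery, as in a routine bead cleanup. That expectation fails for very short strands, because at this PEG concentration and around 40% isopropanol, most DNA under 40 nt remains in the supernatant. At 44%, however, binding is essentially complete by the mid-60s in length. Our standards are 130 nt long, so they need neither a length correction nor extra alcohol.

Each tube will receive 101 µl of bead suspension (20% PEG, 2.5 M NaCl) and 119 µl of pure isopropanol. After washing and elution, we will measure concentration with the same single-stranded DNA assay used for the inputs. Recovered mass will be calculated as concentration multiplied by eluate volume, and fractional recovery as that mass divided by the input mass.

A tube will pass if it yields at least 50 ng, which leaves ample room for ordinary handling losses. If one falls short, we will check for bead loss, overdrying or incomplete elution and repeat the cleanup. Dilutions will be calculated from the measured eluate concentrations.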